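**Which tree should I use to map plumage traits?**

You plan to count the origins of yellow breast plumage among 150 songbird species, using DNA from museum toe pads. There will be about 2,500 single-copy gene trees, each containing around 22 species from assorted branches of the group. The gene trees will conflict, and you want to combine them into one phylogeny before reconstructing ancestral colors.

**Diagnosis:** Calculate the missing fraction before choosing software. Here it is 1 − 22/150, or about 85%, with absences scattered across clades. Hybrid weighted ASTRAL is the natural pick, and on simulated data it improves on unweighted ASTRAL-III when 20–60% of species are randomly absent. At 80% it does slightly worse, a reversal that remains unexplained. Simply changing to ASTRAL-III is risky too, because on extremely sparse data its search can leave out good splits.

**Remedy:**

1. Run Asteroid, unweighted ASTER and ASTRAL-III. Supply the original gene trees, since IQ-TREE support annotation resolves polytomies and can introduce false branches.
2. If the three results match, use that tree.
3. Otherwise, add Asteroid's splits to ASTRAL-III's search with `-e asteroid.tre` and repeat the run. A higher quartet score shows that the first search was too narrow, so adopt the rerun in that event.
4. Whatever the score, mark any clades still in conflict as uncertain, along with plumage transitions that depend on them.

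If you cannot carry out the comparison, map the colors on the Asteroid tree.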